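Trim the last amino acid from certain protein tails, and you might conclude that they can no longer grip their partner, 14-3-3. In cells, binding seems to vanish. But the trim also hinders attachment of a phosphate that binding requires. Supply that phosphate chemically, and the grip is only moderately weakened.

Something similar happens in starved Zymomonas bacteria, which make ATP when given acid. A mutant missing the catalytic part of ATP synthase doesn't respond, apparently proving that enzyme wholly responsible. Yet, for unknown reasons, it also makes ATP poorly by other routes. In both cases, two injuries are counted as one.

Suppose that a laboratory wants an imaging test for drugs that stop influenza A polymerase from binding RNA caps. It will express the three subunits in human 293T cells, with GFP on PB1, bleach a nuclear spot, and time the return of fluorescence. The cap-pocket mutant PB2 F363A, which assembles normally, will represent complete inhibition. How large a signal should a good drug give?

The mutant is being trusted to lack just one ability, like the trimmed tail and the bacterium. It moves about four times faster than normal, but it too has a second injury: it keeps under a fifth of its association with the cell's RNA polymerase II (Pol II). Losing that slow partner probably supplies some of the speed. A drug that blocks only cap binding might change little, and be discarded.

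Before setting a benchmark, the laboratory should pull down each candidate mutant through PB1 and measure how much cellular Pol II accompanies each complex. F404A retains Pol II and moves normally, but laboratories disagree about whether its cap-dependent activity is impaired. Its unchanged speed predicts little signal from a drug only once that very construct is shown to lack both cap binding and cap-dependent transcription.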